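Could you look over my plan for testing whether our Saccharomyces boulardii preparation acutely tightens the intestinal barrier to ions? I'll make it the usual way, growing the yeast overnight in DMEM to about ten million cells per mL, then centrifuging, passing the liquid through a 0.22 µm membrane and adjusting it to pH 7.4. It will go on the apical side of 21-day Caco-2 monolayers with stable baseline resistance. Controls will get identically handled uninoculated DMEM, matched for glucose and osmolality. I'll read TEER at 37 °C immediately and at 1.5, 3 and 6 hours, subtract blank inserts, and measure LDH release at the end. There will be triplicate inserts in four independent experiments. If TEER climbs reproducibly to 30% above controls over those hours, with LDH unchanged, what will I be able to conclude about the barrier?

A 30% rise in resistance means that the monolayer's ionic conductance has fallen by about 23%, so the question is whether anything mundane in the spent medium could do that much.

Ten million yeast per mL is only a few tenths of a gram of dry mass per liter. That much growth can use a noticeable share of the glucose, which you have matched, but it will barely touch the roughly 150 mM sodium or 120 mM chloride that carry most of the current. Calcium should also stay far above what the junctions need. Organic acids and your pH adjustment might shift conductivity by a few percent, well short of your effect. Besides, a conductivity difference would show at the immediate reading, whereas you are describing a climb over hours.

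The yeast will make some ethanol, probably around a tenth of a percent. I would expect little effect at that level, and higher concentrations tend to loosen the barrier. Cells settling on the monolayer are not a concern either, because yeast several micrometers wide will not pass your filter. Temperature and osmolality can both move TEER substantially, but you have controlled them, and the disturbance of changing medium is shared by the controls.

On the Caco-2 side, six hours is too short for growth to add much to a stable, 21-day monolayer. Injury usually lowers resistance, and unchanged LDH argues against a difference in cell lysis. Since the treated inserts would be climbing from their own baseline, deteriorating controls would not explain the result.

So go ahead as planned. If the rise holds across your four experiments, you can conclude with good confidence that the cell-free preparation acutely tightens the barrier to ions in Caco-2 monolayers, without detectable cell lysis. Tight junctions are the likeliest site of the change, although TEER includes current through cells as well as between them. Your question is about the overall barrier to ions, and that is what you are measuring.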